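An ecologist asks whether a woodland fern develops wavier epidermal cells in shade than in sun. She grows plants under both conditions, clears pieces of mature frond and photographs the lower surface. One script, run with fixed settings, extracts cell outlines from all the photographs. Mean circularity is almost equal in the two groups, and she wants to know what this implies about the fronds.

A cell enters her table only if it is photographed and then successfully outlined. Let c be its circularity, 4π × area / perimeter², which generally falls as lobing increases. Let f(c) be the distribution among photographed cells and p(c) the probability of detection. Even with perfect outlines, the recorded distribution is

g(c) = f(c) × p(c) / mean(p).

Taking its mean gives

recorded mean = true mean + covariance(c, p) / mean(p).

If wavy cells fail more often, the covariance is positive and the tissue looks too round. A group with extra, very wavy cells can thus lose what distinguishes it. Cell number appears nowhere in the error term, so collecting more cannot help. The term also depends on f, so neither fixed settings nor a constant correction will reliably cancel it. Smooth cells remain detectable, which is why a less-lobed control offers no reassurance.

The remedy is a sample whose selection does not involve p.

1. Overlay the script's outlines on the photographs and count missed or split cells in each group.
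2. Most importantly, conceal the treatments, draw a diagonal on each field and trace every complete, focused cell it meets. Aim for 60 to 100 cells from at least seven plants per condition, in each of two or three replicates.
3. Measure area, circularity and solidity (area / convex hull area).
4. Compare the methods' large-area and low-circularity tails. Lines preferentially hit large cells, so judge p by comparing detected with missed cells inside the traced sample. Discrepancies on shared cells indicate outlining differences.
5. Estimate shade minus sun both ways, with plants as replicates. Adopt the traced values if detection varies with shape or the answers conflict.
6. Label automated lobe measurements as applying to detected cells. Conclude that waviness is unchanged only if the traced confidence interval excludes a meaningful difference.

The algebra is general, but evidence for such losses is slim and comes from Arabidopsis. If nearly all her fern cells are outlined correctly and the methods agree across shapes, the script should suffice.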